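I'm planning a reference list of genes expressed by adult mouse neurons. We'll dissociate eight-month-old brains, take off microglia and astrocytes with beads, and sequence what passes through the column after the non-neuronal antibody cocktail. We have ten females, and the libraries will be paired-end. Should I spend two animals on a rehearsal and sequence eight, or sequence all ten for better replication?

Consider how a cell gets into your sample: it only has to escape being labelled. Any purification by removal keeps whatever its reagents miss, and replication can't expose a contaminant that comes through every time. If vessel or myelin-forming cells slip past, ten concordant libraries would put their genes on your neuronal list with great confidence.

I'd take the rehearsal. In adult brain, the cocktail reaches 90% purity or better in some laboratories and leaves many endothelial cells or oligodendrocytes in others, for unknown reasons. Find out which applies to you by measuring Pecam1, Cldn5 and Olig2 against Map2 and Tubb3.

If the endothelial signal is substantial, add 10 µL of CD31 MicroBeads with the anti-biotin beads and incubate for 12 minutes at 2–8°C. The evidence for this is thin, so retest afterwards. If Olig2 stands out, try anti-O4 beads ahead of the cocktail. Yields run from about 24,000 cells to 450,000 or more, so also quantify the RNA, and choose low-input libraries for all eight if you can't count on roughly 100 ng.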